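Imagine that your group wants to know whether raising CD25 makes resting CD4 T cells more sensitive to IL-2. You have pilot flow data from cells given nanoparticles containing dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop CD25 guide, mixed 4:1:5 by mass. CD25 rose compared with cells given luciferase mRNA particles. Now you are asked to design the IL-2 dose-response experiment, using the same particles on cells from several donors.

Before you spend those donor cells, ask what raised CD25. Spare MS2-p65-HSF1, or MPH, can activate promoters regardless of the guide, and luciferase particles cannot reveal that. Any change in IL-2 sensitivity might then reflect untargeted activation.

Your mixture looks sparing, but it is 0.8 : 0.2 : 1. The place to begin is 0.8 : 0.00625 : 1, with about thirtyfold less MPH. That figure is provisional, so check it in your own cells.

Using separately packaged RNAs, keep 80 nanograms of dCas9-VP64 and 100 of guide per 100,000 cells. Test no MPH and a series spanning 0.1 to 100 nanograms, always pairing the CD25 guide with a scrambled MS2-loop guide. Specific activation is the targeting percentage positive minus the scrambled percentage. Take the lowest dose that nearly maximises it while scrambled remains near untreated. Resting cells are slow, so allow about a week, and expect only a minority to respond.

Next, co-encapsulate, titrate the total, and cut MPH first if background returns. Now you can run your IL-2 curves, with matched scrambled particles for every donor.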